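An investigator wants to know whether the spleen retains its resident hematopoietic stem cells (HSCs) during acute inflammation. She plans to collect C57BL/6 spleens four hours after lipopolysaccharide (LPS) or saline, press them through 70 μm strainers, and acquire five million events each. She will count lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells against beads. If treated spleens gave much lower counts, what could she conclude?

The design compares resting and challenged cells through a surface protein assumed to be equally visible on both. When a challenge reduces that visibility, the strongest responders slip below the detection threshold, and the population seems to shrink. Tumor immunologists face a related difficulty: probes that bind T cell receptors can find fewer cells than a cytokine assay does, probably because impaired cells cannot hold the probe firmly enough.

In the spleen experiment, detection hangs on the CD201 antibody. HSCs that stayed in place but displayed less CD201 would be reported as having died or emigrated. She could conclude only that fewer cells fit her gate.

In marrow, HSCs lose much of their CD201 within four hours of LPS, with no apparent change in lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ numbers. Whether spleen behaves alike needs a pilot time course. She should count with that conventional gate, then enumerate its CD201⁺ and CD201⁻ subsets separately. Since inflammation can induce Sca-1 on progenitors, she should also overlay Sca-1 and c-Kit intensities, recounting without Sca-1 if intensities and totals shift. A falling total would support real loss, whereas a constant total with a growing CD201⁻ subset would indicate marker downregulation.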